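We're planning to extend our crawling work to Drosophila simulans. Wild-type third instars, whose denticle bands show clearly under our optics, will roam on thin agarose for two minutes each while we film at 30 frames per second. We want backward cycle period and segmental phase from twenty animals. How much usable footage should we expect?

Having no muscle reporter won't hurt, because visible bands are enough to give segment lengths.

The weak point is leaving it to chance to deliver several cycles in a row. When an action is both uncommon and short-lived, extra recording mostly adds more isolated scraps.

In D. melanogaster, backward crawling occupies under 1% of the time and rarely exceeds two waves. If simulans is similar, your forty minutes will hold less than 24 seconds of it, possibly without one usable bout.

Third instar melanogaster give bouts of 3–10 backward waves when a single dental floss filament is left tied around the thorax. The mechanism is unknown, so test whether it transfers. On a few simulans, tighten a loop just ahead of the first abdominal denticle band until it dents the cuticle without cutting. Wait 30 seconds and film for 1–2 minutes, alongside untied animals. If peristalsis stops, tie a fresh larva more loosely. Adopt the tie if it gives straight bouts of at least three waves.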